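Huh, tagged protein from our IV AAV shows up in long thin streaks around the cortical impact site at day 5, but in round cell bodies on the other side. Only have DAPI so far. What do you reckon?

My guess is vessels, either transduced or holding leaked protein, while the round bodies opposite are probably neurons. That's especially likely if you gave PHP.eB around the time of impact. It enters through endothelium, and ischemic injury can shift its expression into those cells, though that's less certain for trauma. Cargo can change the pattern too, so check with your actual construct in injured mice, since a GFP-only vector may mislead.

Reactive astrocytes are the next possibility. By day 5 they elongate and point long processes toward the lesion. The leaky barrier could also have changed which cells the vector reached, and injury can boost promoters such as CMV in glia. Injured axons and dendrites come third, but become the favorite if your promoter is neuron-specific.

Your DAPI can help already. Branching tubes lined with flattened nuclei suggest vessels, tapering streaks aimed at the cavity suggest astrocytes, and beaded threads without their own nuclei suggest axons. To settle it, stain adjacent sections for the tag with CD31, GFAP, or APP plus neurofilament, and check overlap in confocal stacks, scoring core, border and opposite side separately. Add NeuN for the round cells.

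Before interpreting it, look in an unused channel and at an injured brain without vector, since blood and debris autofluoresce. If you detect the tag with a mouse antibody, run a secondary-only section too, because endogenous IgG floods injured cortex and can outline vessels. A rabbit or directly conjugated primary avoids that.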